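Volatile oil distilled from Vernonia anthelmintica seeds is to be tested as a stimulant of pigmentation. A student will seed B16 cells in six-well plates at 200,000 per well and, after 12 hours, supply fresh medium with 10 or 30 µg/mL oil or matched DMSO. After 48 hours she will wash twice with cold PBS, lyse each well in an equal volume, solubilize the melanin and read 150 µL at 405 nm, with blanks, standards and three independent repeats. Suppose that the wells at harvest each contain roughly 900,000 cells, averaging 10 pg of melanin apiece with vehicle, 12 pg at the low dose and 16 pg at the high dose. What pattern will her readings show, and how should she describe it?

Absorbance from an equal-volume lysate reports total melanin per well, which is cell number multiplied by melanin per cell. If this experiment misled despite good blanks and standards, the obvious hidden cause would be proliferation, because extra cells would look like stronger pigmentation. To explain the whole effect, however, the treated wells would need 20% and 60% more cells than the vehicle wells. All contain roughly 900,000, so that explanation fails here, and differences of a few percent would not alter the pattern.

The amounts are therefore about 9.0 µg per well with vehicle, 10.8 µg at the low dose and 14.4 µg at the high dose. Assuming a final volume of 200 to 300 µL, these correspond to roughly 30 to 70 µg/mL, which should give absorbances of a few tenths, comfortably measurable and within the linear range.

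The other step that standards cannot check is what the cell extract contributes besides melanin. Residual oil would have to absorb as much as several micrograms of pigment to imitate the high-dose effect. That is implausible for a weakly coloured distillate after removal of the medium and two washes. Background from cellular material should be similar in all wells and, provided the pigment is fully dissolved, would only compress the ratios slightly.

Her blank-corrected readings should rise with dose in a ratio of approximately 1 to 1.2 to 1.6, or 100%, 120% and 160% of vehicle. She should describe this as a dose-dependent increase in the cellular melanin content of B16 cells after 48 hours, by about 20% at 10 µg/mL and 60% at 30 µg/mL. Reporting cell counts or protein alongside will show that the increase is per cell, and normalising to cell number will leave the result essentially unchanged.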